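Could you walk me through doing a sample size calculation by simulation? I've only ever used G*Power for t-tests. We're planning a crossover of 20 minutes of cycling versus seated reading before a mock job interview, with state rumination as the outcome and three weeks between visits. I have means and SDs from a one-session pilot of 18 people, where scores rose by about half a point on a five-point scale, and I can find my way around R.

You invent many datasets containing the effect you care about, analyse each as planned, and count how often p falls below 0.05. That proportion is your power.

1. Choose the smallest worthwhile difference between cycling and reading. Your half-point rise is the response to a first interview, so halving it would mean an effect of 0.25.

2. Take the SD of post-interview scores from your pilot. One session can't give you the correlation between visits, so try 0.3, 0.5 and 0.7.

3. Allow for the second response disappearing. After a repeated social stressor, rumination can end at or below resting baseline even though people still feel stressed, which may leave cycling nothing to blunt.

4. Simulate both orders, replacing my SD of 0.8 with yours and keeping n even. This tests treatment while allowing for visit. Here, drop is how much lower visit two scores are, and keep is the share of the cycling effect that survives.

```r
sim <- function(n, eff = .25, s = .8, r = .5, keep = 1, drop = .2) {
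  first <- rep(0:1, each = n/2) # 1 = cycling first
  id <- rnorm(n, 0, s*sqrt(r))
  y1 <- id - eff*first + rnorm(n, 0, s*sqrt(1-r))
  y2 <- id - drop - eff*keep*(1-first) + rnorm(n, 0, s*sqrt(1-r))
  t.test((y1-y2) ~ first)$p.value < .05
}
sapply(seq(40, 400, 20), function(n) mean(replicate(2000, sim(n))))
```

5. Check the code. Setting eff to zero should give about 0.05, and the defaults should reach 80% power at roughly 84 people, close to G*Power's paired t-test.

6. Rerun with keep at 0.5, which raises the requirement to about 145. Then set keep to 0, with drop at 0.5 (no rise) or 0.7 (a fall). Both need about 325, since the visit shift cancels and the lost effect costs the power. Also try an SD 20% larger, since 18 people give a rough estimate.

7. Pick the n that gives 80 to 90% power under plausibly pessimistic assumptions, and add about 15% for dropout.

Also simulate a single-visit parallel design adjusted for baseline, which needs about 245 people if baseline and outcome correlate at 0.5. I'd prefer it unless your interview works twice. To check, bring your pilot participants back, rating rumination at rest and just before the interview as well as afterwards, since an early baseline can hide a rise. That also gives you a first look at the correlation between visits.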